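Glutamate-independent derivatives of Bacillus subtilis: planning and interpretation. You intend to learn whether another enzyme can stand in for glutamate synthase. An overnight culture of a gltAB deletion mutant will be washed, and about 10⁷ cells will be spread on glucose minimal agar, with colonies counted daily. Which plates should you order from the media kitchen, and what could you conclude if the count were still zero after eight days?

The usual choice is stock C-Glc, with a zero taken to mean that nothing can replace the enzyme. Its flaw is that this agar, at 25 mM ammonium sulphate, stays bare at that inoculum even though the strain can mutate to assimilate ammonium through aspartase. Urea alone brings up a few suppressors, roughly five times the ammonium brings up considerably more, and the combination is best.

**Remedy:** Order C-Glc supplemented to final concentrations of 134 mM ammonium sulphate and 74 mM urea, or CGXII, which provides both. Leave out glutamate. Spread the washed cells and keep them at 37°C for eight days.

**What to collect:** Colonies visible by day three mostly have an inactive AnsR repressor, which frees aspartase expression. Take later ones as well, since they can carry an amplification of ansB. Look for this in the sequencing depth.

**If stock plates have already come up empty:** Record the zero together with the medium and cell number, because it applies only to those conditions. Then repeat the selection on the high-nitrogen agar.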